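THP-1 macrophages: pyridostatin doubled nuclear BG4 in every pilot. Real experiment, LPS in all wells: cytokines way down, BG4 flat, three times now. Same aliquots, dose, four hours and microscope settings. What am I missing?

Probably the LPS, which your pilots lacked. Given with or before pyridostatin, it can erase the BG4 rise in macrophages while cytokines stay suppressed, possibly because transcription shuts down, leaving less single-stranded DNA to fold.

To confirm this in THP-1, run vehicle and pyridostatin with and without LPS on one plate, fixing at one and four hours. Use the pair without LPS as your evidence of stabilisation, though it won't prove G4s cause the cytokine drop. If you need the rise with LPS, give pyridostatin or vehicle four hours beforehand and recheck cytokines.

Compare raw vehicle intensities with the pilots too. A ceiling is less likely, but if LPS alone raises BG4, try less LPS or the earlier time. If pyridostatin fails without LPS too, check the BG4 and PMA differentiation.

Count nuclei and measure LDH release as well, because the combination could be killing the responding cells, which would explain both results.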